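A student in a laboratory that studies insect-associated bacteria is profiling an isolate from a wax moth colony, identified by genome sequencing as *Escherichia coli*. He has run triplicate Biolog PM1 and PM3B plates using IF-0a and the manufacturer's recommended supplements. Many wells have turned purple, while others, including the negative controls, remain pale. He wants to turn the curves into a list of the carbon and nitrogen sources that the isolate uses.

**1. When would pale wells cast doubt on the standard setup?**

They would do so with *Photorhabdus*. Limited evidence indicates that IF-0a inhibits its growth and respiration, and that tested strains cannot use inorganic nitrogen. That genus calls for ammonium-free M9 salts, with a little Casamino Acids on carbon plates and mannose on nitrogen plates.

**2. Does this student need to change his fluid?**

He does not, because his isolate is *E. coli*, for which IF-0a is routine and ammonium is a normal nitrogen source. Coming from an insect does not alter that. Other genera stay in the standard fluid unless a direct comparison shows inhibition, and purple wells beside pale controls give him no reason to suspect it.

**3. How should he produce his list?**

He should use the existing data, comparing each curve with the negative control on the same plate. Substrates that consistently exceed the control across replicates are positive, and consistently flat wells are negative under these conditions. He should describe the positives as supporting respiration, since color alone does not prove growth.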